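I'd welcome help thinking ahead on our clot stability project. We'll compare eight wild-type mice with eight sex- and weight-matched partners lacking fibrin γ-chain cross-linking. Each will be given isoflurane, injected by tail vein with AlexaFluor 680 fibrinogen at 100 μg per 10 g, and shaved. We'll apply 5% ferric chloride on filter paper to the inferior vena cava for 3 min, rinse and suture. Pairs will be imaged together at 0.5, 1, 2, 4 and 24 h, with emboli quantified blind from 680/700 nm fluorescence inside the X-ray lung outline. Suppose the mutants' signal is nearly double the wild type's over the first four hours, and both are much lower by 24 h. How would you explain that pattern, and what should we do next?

My first question is whether the lung signal could be circulating fibrinogen or autofluorescence after surgery. Both groups receive the same dose per weight and the same injury, and are imaged together, with little autofluorescence at 700 nm. A shared background wouldn't cancel in a ratio, but it would pull that ratio towards one. To create a doubling, mutants would need much more label in their lung blood or tissue within 30 minutes. Missing cross-linking sites shouldn't alter tracer clearance that much, and a small caval thrombus consumes too little to do so.

I also wonder about the tracer, which presumably has normal cross-linking sites. At roughly a tenth of circulating fibrinogen, it might slightly stabilise mutant clots, again shrinking the difference.

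I would therefore read this as greater embolisation in the mutants, because clots without γ-chain cross-links fragment more readily. The fall by 24 hours fits lysis of emboli together with tracer clearance, so it isn't a pure lysis rate. Next I would count and size emboli in perfused lungs at about one hour, and watch fragments shedding by intravital microscopy. Tracer-injected shams of both genotypes would provide the baseline needed to establish the true fold difference.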